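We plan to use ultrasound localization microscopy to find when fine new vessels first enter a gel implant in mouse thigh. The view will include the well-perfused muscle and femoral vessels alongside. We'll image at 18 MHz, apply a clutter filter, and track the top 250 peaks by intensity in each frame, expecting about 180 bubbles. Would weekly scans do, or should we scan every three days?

Before fixing the calendar, consider that your software dismisses everything below a certain rank. A criterion that suits ordinary signals can exclude an unusual class almost completely. People mapping nucleosomes meet this when they keep only DNA fragments of the standard size: fragile nucleosomes leave shorter pieces, so the places they occupy look empty.

Your first implant vessels may give dim echoes that must compete with bright host vessels, clutter and noise. If they lose, ingrowth will seem late or absent on either schedule. In the eye, a cap can erase the faint retina despite exceeding the expected bubble count, probably through such crowding. For your implant, that is only a suspicion.

To settle it, record a pilot when some ingrowth is likely, and reconstruct with and without the cap, otherwise identically. Coherent vessels that emerge above the background of a representative avascular region would show that processing hid them. Don't date onset from that noisy map, since false localizations could make it too early. Register frames, suppress residual clutter and subtract background noise before localizing, with no routinely reached cap. Use weekly pilot scans processed that way to bracket onset, then scan every three days within that window.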